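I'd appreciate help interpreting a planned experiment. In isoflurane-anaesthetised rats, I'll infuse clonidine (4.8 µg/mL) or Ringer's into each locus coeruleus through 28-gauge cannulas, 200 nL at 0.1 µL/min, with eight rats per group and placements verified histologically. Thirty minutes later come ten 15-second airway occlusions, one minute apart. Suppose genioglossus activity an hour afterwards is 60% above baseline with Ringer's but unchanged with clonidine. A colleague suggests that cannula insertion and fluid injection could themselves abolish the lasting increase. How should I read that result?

Let's begin with what the electrode sees. Genioglossus activity reflects hypoglossal motor output, so a rise persisting an hour after the occlusions is the signature of long-term facilitation. If cannulas and fluid were enough to abolish it, what would we see? Both groups would be flat, because both get the same cannulas, the same 200 nL and the same infusion rate. Instead, our Ringer's animals rise by 60%. The procedure might shave something off the response of an untouched rat, but it clearly leaves plenty, and it cannot explain the difference between groups.

Could something else hide the rise in the clonidine animals? Activity is sensitive to anaesthetic depth, and clonidine can deepen anaesthesia or lower resting motor tone. We are giving only about 1 ng per side, far below a systemically active dose, so a whole-body drug effect is implausible. Quieting the locus coeruleus could still alter tone, but to cancel an intact 60% rise it would need to depress output by nearly 40% relative to our baseline. We can look for that in the recordings already planned: stable activity over the thirty minutes after infusion, and preserved responses during the occlusions, would argue against it.

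We should also consider spread. A 200 nL volume corresponds to a sphere roughly 0.7 mm across before further diffusion, so some drug will reach neighbouring tissue. Histology locates the tips but does not map the drug. That modestly limits anatomical precision, although meaningful direct exposure of the hypoglossal nucleus, several millimetres away, is unlikely.

So we read this as clonidine preventing the lasting increase, most likely by alpha-2-mediated inhibition of noradrenergic neurons in and immediately around the locus coeruleus. It supports a requirement for their activity in this facilitation, without separating induction from maintenance. Your colleague's concern is already answered by the Ringer's group.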